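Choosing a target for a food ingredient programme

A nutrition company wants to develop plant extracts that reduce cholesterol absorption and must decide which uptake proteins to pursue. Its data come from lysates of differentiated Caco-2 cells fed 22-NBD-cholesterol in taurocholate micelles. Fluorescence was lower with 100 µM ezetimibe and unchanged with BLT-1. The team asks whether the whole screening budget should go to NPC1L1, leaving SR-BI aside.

The case against SR-BI rests entirely on the NBD probe, which can be blind to it in this assay. A reading near 100% of vehicle is expected after BLT-1, even where 21-methylpyrenyl-cholesterol uptake would drop by over 60%. A useful target could thus be discarded, however well replicated the data.

Postpone the decision and run both probes at 5 µM. Confirm carrier dependence by comparing lipid mixtures with 2 and 5 mM taurocholate over three hours, then test 10 µM BLT-1 at the higher concentration. If pyrene uptake falls while NBD holds, retain SR-BI and design the screen around the pyrene effect and variance.

The ezetimibe response also needs care. Such high doses can lower NBD uptake in Caco-2 cells, possibly off-target, and deleting SR-BI can lower it in mouse macrophages. NBD therefore cannot serve as a passive counterscreen until its responses to carriers, ezetimibe and SR-BI or NPC1L1 knockdown are known. Because results conflict across laboratories, make these checks in the actual screening cells.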